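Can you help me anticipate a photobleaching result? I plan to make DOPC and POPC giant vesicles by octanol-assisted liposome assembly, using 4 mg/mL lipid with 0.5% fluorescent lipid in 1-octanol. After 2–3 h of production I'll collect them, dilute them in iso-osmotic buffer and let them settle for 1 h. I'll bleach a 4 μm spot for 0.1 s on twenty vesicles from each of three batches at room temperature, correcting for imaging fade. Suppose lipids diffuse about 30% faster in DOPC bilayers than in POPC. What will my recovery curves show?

A lipid in these vesicles starts out surrounded by octanol, then enters a bilayer as the solvent gathers into a pocket that usually buds off. During collection, dilution and the hour of settling, residual octanol can escape into the buffer. A retained pocket could keep resupplying it and loosen the packing, but erasing the difference would require substantially greater fluidization of POPC than DOPC. Both are already fluid at room temperature and receive the same treatment, so a shared shift is likelier. Vesicles with visible pockets are easily excluded.

During the bleach, the lipid keeps moving. For a 2 μm radius and a diffusion coefficient of roughly 1–8 μm²/s, recovery half-times are roughly 0.1–0.9 s. At the fast end, movement during the pulse broadens the spot and can modestly compress the difference, without reversing it. Fast imaging and fitting with the first post-bleach profile address this.

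Both sets of curves should therefore recover smoothly and almost completely within seconds, with DOPC rising sooner. Its half-time should be about 0.77 times that of POPC, or roughly 20–25% shorter. Individual vesicles will overlap, and small ones will plateau lower because more of their dye was bleached, but the averages should show faster diffusion in DOPC.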